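Dear Ines,

A total overstates the thing it is named after whenever something else contributes. Pharmacologists measure metabolism by a drug's disappearance from liver membrane preparations, yet a greasy drug can vanish substantially without the cofactor that its metabolism requires. Why this loss varies between preparations is unknown.

Likewise, dye attached to a preparation of virus-like particles can sit almost entirely on vesicles purified alongside them, so a bright tube says little about the intended particles. Both totals credit one contributor with another's share.

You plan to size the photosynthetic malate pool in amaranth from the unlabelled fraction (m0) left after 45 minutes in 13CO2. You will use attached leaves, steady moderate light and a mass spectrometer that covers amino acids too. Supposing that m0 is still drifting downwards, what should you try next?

Waiting longer would only admit more contributors to your total. Non-photosynthetic malate probably labels slowly and, like those vesicles, lends its signal to your target. Even a perfect plateau would be an upper bound. Findings in grasses are mixed across laboratories, so for amaranth this needs checking.

Go earlier instead, quenching replicates at 0, 5, 10 and 20 s. Aspartate comes from the same oxaloacetate and can be your clock, provided its m0 falls smoothly below about 10–20% by two minutes. Regress malate m0 (%) on aspartate m0 (%), one point per early sample. Report 100 minus the intercept, with its confidence interval, beside your 45-minute estimate.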